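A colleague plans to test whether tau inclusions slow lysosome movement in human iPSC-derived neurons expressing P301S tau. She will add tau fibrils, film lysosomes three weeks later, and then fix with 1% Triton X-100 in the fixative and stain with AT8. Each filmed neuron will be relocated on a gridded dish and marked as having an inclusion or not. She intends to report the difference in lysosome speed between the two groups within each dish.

The Triton in the fixative matters here, because it extracts soluble tau. In seeded P301S transgenic mouse cultures, neurons without inclusions carry diffuse and punctate AT8 staining, which extraction removes. If her human neurons behave similarly, she could compare two affected groups and underestimate any slowing. Results differ between labs, and viral overexpression can give diffuse staining without seeds, so she should check her own cells.

1. Prepare replicate seeded and unseeded P301S cultures. Fix half in 4% paraformaldehyde without detergent and permeabilise afterwards. Extract the sister dishes.
2. Stain for AT8 and a neuronal marker, and confirm that seeding produced inclusions that survive extraction.
3. Image somata and neurites with identical, sensitive settings, and measure AT8 blind in inclusion-negative neurons. Weak axonal signal can occur without seeding.
4. If seeding raises unextracted AT8 beyond replicate scatter, classify filmed cells without extraction, blind to speed, as inclusion-bearing, diffuse or punctate only, or within baseline. Start with a threshold at the 95th to 99th percentile of identically processed, unseeded P301S neurons.
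5. If the signal is similarly high or low in both conditions, score only inclusions, using MC1, pFTAA or extraction.
6. Film seeded and unseeded cultures, both with and without mutant tau.

Is this sure to work? No. The extraction effect is known from one mouse culture system, and the three classes are an unvalidated first attempt. The pilot can reveal a hidden signal, but cannot say whether it is harmful early pathology or secondary phosphorylation. Unseeded dishes are a workable reference, though they aren't proven better than neighbours and cannot show that an effect is cell-autonomous.

She should accept neighbours as unaffected only if both their staining and lysosome speed match unseeded P301S neurons. If they differ, or too few qualify, she should use the unseeded dishes.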